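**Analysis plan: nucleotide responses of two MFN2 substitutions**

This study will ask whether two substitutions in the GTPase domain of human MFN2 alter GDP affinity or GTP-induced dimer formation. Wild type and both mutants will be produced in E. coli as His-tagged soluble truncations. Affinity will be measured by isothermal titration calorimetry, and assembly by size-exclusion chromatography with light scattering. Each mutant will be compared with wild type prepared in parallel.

**Eligible material.** We will analyze only batches kept magnesium-free through lysis and Ni-NTA in 1 M NaCl and overnight dialysis in 800 mM NaCl. They will first encounter 5 mM MgCl₂ and 150 mM KCl at gel filtration. Standard purification in 400 mM salt with magnesium leaves MFN2 nucleotide-bound and predominantly dimeric, which would depress apparent stoichiometry and hide induced assembly.

**Acceptance.** Each batch must measure approximately 50 kDa untreated and, after denaturation, yield no GDP or GTP by ion-pair reversed-phase HPLC at 254 nm. Failing batches will be remade with extended high-salt washing and dialysis, an unvalidated remedy, and retested.

**Binding.** We will fit titrations of 1–2 mM GDP into 80 µM protein, without DTT, allowing stoichiometry to vary. Because even empty protein can fit as low as about half a site per molecule, HPLC will determine occupancy.

**Assembly.** We will compare dimer fractions after incubating 50 µM protein with 500 µM GTP for two hours at room temperature. GDP will serve as the negative control and GDP·BeF₃⁻ as the positive control.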